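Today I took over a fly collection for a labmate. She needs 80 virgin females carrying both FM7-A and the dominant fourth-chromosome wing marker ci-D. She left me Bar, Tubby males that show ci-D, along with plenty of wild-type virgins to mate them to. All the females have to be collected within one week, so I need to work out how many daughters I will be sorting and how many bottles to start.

Most people would assume that half the daughters inherit ci-D and plan to sort 160. I cannot, because FM7-A is an X;4 translocation. These males are Ts(1)/Y; Ts(4)/ci-D, where Ts(1) carries Bar and Tubby, and Ts(4) is an unmarked fourth holding the rDNA and the X tip they need to live. Daughters receiving ci-D normally miss Ts(4), leaving them with one X tip and probably poorer survival.

Their expected share of daughters is p = tv/(tv + 1 − t), where t is the fraction of Ts(1) sperm carrying ci-D and v is their relative survival. Setting both to 0.5 gives one third, so I would sort 80/p, or 240.

That survival value is rough, and t is unmeasured. Because rDNA mediates X–Y pairing, Ts(4) might segregate away from the Y and make my class far rarer. I will run a pilot, count the sexes separately, and divide 80 by the lower confidence limit for p. Dividing that total by daughters per bottle tells me how many bottles to start.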